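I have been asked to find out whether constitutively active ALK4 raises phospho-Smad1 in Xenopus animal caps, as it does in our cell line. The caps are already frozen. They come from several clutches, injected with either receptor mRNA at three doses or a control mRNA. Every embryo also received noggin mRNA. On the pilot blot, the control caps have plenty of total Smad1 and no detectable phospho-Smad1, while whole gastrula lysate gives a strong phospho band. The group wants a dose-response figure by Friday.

I should run the ordinary comparison, blotting receptor caps beside control caps and reading any new band as signal gained.

I would hesitate if these caps had their usual BMP activity. An overexpressed Activin type I receptor can probably tie up type II receptors that the BMP receptors also need. The band would then combine whatever endogenous signal survived with whatever the construct added, and it could fall below control even though it rises in a cell line. In that case I would predict the two contributions separately and supply extra type II receptor to test for titration.

But all these embryos received Noggin, which blocks BMP ligands, and the control lane is blank. The gastrula lysate shows that the antibody works, and total Smad1 shows that substrate is present. There is no measurable endogenous signal for the construct to take away, so a type II receptor rescue would have nothing to restore.

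My plan is as follows.

1. I will lyse equal numbers of stage-matched caps with phosphatase inhibitors, keeping the clutches separate.
2. I will load each clutch's control and three doses on one gel, with gastrula lysate as the positive control.
3. I will probe for phospho-Smad1, total Smad1 and a loading control, and check phospho-Smad2 to confirm that the construct is active.
4. Using unsaturated exposures, I will subtract background and divide phospho-Smad1 by total Smad1.
5. I will plot that ratio against mRNA dose, treating each clutch as one replicate.

If a band appears and grows with dose, I will report that activated ALK4 raises phospho-Smad1 in Noggin-expressing caps. If the lanes stay blank while phospho-Smad2 rises, I will report no detectable gain at these doses. Either result gives the group its figure from the samples already in the freezer.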